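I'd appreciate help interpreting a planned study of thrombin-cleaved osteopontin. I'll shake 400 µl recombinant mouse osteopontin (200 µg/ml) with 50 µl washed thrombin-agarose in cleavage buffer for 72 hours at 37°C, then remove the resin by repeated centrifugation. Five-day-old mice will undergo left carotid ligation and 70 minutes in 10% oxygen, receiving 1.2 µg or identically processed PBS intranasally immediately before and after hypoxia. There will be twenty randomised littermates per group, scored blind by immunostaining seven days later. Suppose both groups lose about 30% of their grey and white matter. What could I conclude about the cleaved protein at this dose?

The first thing I would ask is whether the pups actually receive cleaved protein. Thrombin-agarose is designed for removing tags from fusion proteins, and it relies on a soluble substrate with an exposed site that can reach an immobilised enzyme. Osteopontin fits well, being soluble, largely disordered and a natural thrombin substrate. You have only 80 µg, whereas this much resin would typically process hundreds of micrograms within hours. Most of the protein would have to survive 72 hours uncut to hide a substantial effect, which is unlikely even if its site is cut more slowly than an engineered one.

The method also assumes that the product tolerates incubation and stays in the supernatant. Osteopontin has little folded structure to lose, its integrin-binding sites are short linear motifs, and its acidic, hydrophilic fragments should have little affinity for agarose. Some secondary cutting or adsorption is possible, but wholesale loss is improbable. A gel of the final material beside the starting protein would document both cleavage and recovery. Meanwhile, 30% tissue loss leaves room to see either benefit or harm.

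You could reasonably conclude that thrombin-cleaved osteopontin, given intranasally at 1.2 µg before and after hypoxia, produced no detectable change in grey or white matter loss at seven days. Report the confidence interval on the difference, since modest effects may remain compatible with it. The conclusion concerns the mixture of fragments on this regimen, and would not establish that the protein is inactive at higher brain exposure.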